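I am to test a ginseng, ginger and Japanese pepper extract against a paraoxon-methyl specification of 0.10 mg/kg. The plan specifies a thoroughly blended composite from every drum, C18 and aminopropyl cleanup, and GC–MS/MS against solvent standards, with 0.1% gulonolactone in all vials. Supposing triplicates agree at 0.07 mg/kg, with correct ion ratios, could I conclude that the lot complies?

Anyone would first ask whether the sample represents the lot, but the blended composite deals with that. What bothers me is that the unknown reaches the instrument in company that the calibrant never has. Material surviving a preparation can depress the response, and it does so in every replicate, so agreement won't expose it. I remember that blood extracts washed with dichloromethane read low for oxidised glutathione against unwashed standards, probably because leftover solvent slows the measuring enzyme.

My leftovers are herbal, and if they depress the peak I could release a failing lot. I would have guessed that an oxon reads high, leaving a safety margin. In this preparation, however, paraoxon-methyl and fenchlorphos oxon can read about half their true level. Having gulonolactone in both vials doesn't prevent that, and its combination with the matrix may even be the cause.

So 0.07 could mean roughly 0.14 mg/kg, which is an estimate and not a reportable value. I would hold the lot at any reading above about 0.05 and requantify by standard addition, keeping the protectant for the analytes it helps. Before signing, I would want independent spikes at 0.10 mg/kg to give 70–120% recovery, with a relative standard deviation of at most 20%.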